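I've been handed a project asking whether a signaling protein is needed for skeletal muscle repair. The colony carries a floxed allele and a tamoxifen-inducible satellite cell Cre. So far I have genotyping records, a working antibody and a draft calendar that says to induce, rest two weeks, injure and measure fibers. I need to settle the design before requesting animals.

I should blot freshly isolated satellite cells after tamoxifen and, if the protein remains, put the muscle through a whole round of repair before the injury I score. If it has already vanished, one injury is enough and easier to interpret.

My reason is that removing a gene leaves its existing product behind. CaMKII, for instance, can last three months or more in resting satellite cells. That evidence is preliminary, but it means I can't trust extra waiting to give me a knockout. Proliferation should dilute leftover protein and rebuild the fibers with deleted nuclei.

For a persistent target, every genotype gets six daily tamoxifen doses, followed by weekly doses until cardiotoxin at week 8. At week 16, I'll take myoblasts from the injured muscles of spare animals and compare protein with controls by western. Only after confirming loss will I reinjure that muscle in the others, measuring fiber area 14 days afterward.

I also need Cre-only mice, plus fiber sizes and Pax7 counts before reinjury. With fibers now mutant too, I can't call any defect stem-cell-specific.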